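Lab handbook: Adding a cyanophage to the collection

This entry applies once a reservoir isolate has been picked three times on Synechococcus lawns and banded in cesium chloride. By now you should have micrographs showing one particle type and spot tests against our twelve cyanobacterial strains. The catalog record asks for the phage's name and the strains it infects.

Such results can come from one phage or from two look-alikes that band together and recur in single plaques, though how often is unknown.

1. Record hosts under the stock number, because either member could cause clearing.
2. Sequence nuclease-treated particles from that stock deeply and assemble all clean reads de novo, because genomes distinguish what micrographs cannot.
3. Name one phage if one genome explains essentially all viral reads.
4. If several appear, test fresh plaque lysates by genome-specific PCR to see whether they separate. Propagate and resequence single-marker lysates, or report co-occurring phages if the markers stay together.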